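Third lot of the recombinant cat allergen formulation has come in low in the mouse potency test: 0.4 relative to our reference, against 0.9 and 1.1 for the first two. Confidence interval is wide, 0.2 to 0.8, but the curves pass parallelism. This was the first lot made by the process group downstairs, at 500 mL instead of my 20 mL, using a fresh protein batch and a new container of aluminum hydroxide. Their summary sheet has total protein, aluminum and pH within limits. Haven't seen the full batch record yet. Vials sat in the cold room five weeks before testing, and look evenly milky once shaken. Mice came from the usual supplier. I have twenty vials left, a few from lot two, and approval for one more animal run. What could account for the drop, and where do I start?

My best bet is that adsorption changed on scale-up. Poor mixing at 500 mL can load the gel unevenly, while a different gel or phosphate carried in with the protein can reduce binding. Total protein and a milky appearance would reveal neither. Next comes the protein batch, which could be misfolded, aggregated or simply lower in endotoxin than yours, then aging on the gel. The drop is probably real, though its size is uncertain.

Start by spinning three vials alongside lot two and measuring supernatant protein. Compare particle size, settling and conformational antibody binding too. Get the batch record for buffer, addition order, stirring during filling, and any autoclaving or freezing, and check the cold room log. Confirm that no salt was left out, since that may lower potency even with normal adsorption. Compare retained protein batches by nonreducing SDS-PAGE, size exclusion and endotoxin assay.

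Then, if materials remain, cross old and new protein with old and new gel at your scale. A defect that follows one ingredient tells you what to replace. If all four match, suspect the process or storage: have downstairs add protein slowly to well-stirred gel, and recheck your mixes at five weeks.

Save the mice until then. Compare the reference, lot three, your small mix of the new ingredients and, ideally, a corrected large batch, at three doses each. If your mix passes and lot three fails again, the ingredients are cleared.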